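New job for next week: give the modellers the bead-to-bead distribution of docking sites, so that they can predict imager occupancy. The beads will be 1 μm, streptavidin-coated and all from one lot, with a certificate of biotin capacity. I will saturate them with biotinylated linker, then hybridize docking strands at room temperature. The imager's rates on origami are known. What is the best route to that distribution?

I could scale the certificate by each bead's area. But that uses a rating for the first layer of an assembly to describe the working of its last. Each intervening step can lose sites, and the rating registers none of those losses, so the error runs upward.

My first layer is streptavidin, and my last is a docking strand that an imager can bind. Between them, the number can fall about a thousandfold, from 3 × 10⁵ to hundreds per bead. Crowding is a plausible but untested reason. I would be handing over a tidy distribution centred in quite the wrong place.

The distribution has to come from binding events, then. I'll record full beads under HILO with astigmatism, at 500 pM for 30 minutes, lowering the concentration if spots overlap. I'll locate beads by autofluorescence, isolate their clouds with DBSCAN and merge consecutive localizations into events. Since some sites will be missed and others revisited, I'll simulate events against site number and invert that curve for each bead. Half the movie should return the same counts. I'll report them as origami-equivalent accessible sites, give the fraction of beads indistinguishable from background, and ask the modellers to use the same on-rate.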